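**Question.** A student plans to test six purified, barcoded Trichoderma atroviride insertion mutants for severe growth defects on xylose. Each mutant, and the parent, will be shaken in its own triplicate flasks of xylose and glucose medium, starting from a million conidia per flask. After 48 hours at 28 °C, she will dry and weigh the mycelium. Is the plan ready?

**Model answer.** Growth is being judged from hyphal biomass, to which a few fortunate germlings may contribute disproportionately. That is probably why pooled liquid screens of this fungus replicate poorly, and why they are better run on agar with new conidia as the harvest.

For such luck to distort genotype shares, however, different genotypes must occupy one culture. Here each flask contains a single strain. Whichever germlings prosper, their mass is credited to the right mutant, and the triplicates measure ordinary variation between flasks.

The plan is ready. She should grow the liquid cultures as described and compare each mutant's ratio of xylose to glucose dry weight with the parent's.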